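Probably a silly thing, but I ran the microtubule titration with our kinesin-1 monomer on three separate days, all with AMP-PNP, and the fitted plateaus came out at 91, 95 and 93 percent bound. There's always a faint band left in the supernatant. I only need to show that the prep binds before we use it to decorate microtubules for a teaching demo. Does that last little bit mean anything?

No, that last little bit is nothing to worry about. Plateaus of 91, 95 and 93 percent on separate days show that your prep binds well and reproducibly, and it is ready for the demo.

A faint supernatant band is normal in these assays. Most motor preps contain a few percent of inactive protein, and a few short microtubules or a trace of disturbed pellet often end up in the supernatant. The spread between your three values is also well within the usual error of gel densitometry, so I wouldn't repurify or repeat anything.

For decoration, the thing to change is the ratio, because your titration ended with excess microtubules and you now want excess motor. Use about two to three kinesin heads per tubulin dimer, with 1 to 2 mM AMP-PNP, at least as much magnesium, and 10 to 20 µM taxol in the buffer you already use. Ten to fifteen minutes at room temperature is plenty, and that excess easily covers the inactive fraction.

On the day, give the thawed kinesin a quick hard spin to clear any aggregates, and keep the microtubules off ice. If the students will be looking at images, prepare an undecorated sample too, since the coating is much easier to recognize beside a bare microtubule.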